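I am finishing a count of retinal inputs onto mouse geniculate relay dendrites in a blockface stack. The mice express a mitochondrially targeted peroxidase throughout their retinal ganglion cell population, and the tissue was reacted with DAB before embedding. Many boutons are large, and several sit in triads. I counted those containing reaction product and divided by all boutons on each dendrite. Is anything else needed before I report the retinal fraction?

Your calculation is appropriate, and you can report it.

Extra work is needed when retinal identity is inferred from large size and pale mitochondria in unlabeled tissue. Interneuron dendritic terminals, known as F2 boutons, can share that appearance and inflate the count, particularly at triads. Reports on this are mixed, so people with such material should check their own candidates for incoming synapses and interneuron parents.

Your boutons, however, were identified by a peroxidase expressed in retinal ganglion cells. An interneuron terminal does not acquire that label by being large or by sitting beside a retinal bouton. You therefore have no need to search each labeled profile for incoming contacts or trace it to its parent, even in the triads.

Give the fraction as labeled boutons divided by total boutons, broken down by branch order and dendrite type. Include labeled boutons of every size. Keep profiles without mitochondria in the denominator and state how many there were, since a mitochondrial marker cannot show up in them. Describe the labeling in your methods as usual.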